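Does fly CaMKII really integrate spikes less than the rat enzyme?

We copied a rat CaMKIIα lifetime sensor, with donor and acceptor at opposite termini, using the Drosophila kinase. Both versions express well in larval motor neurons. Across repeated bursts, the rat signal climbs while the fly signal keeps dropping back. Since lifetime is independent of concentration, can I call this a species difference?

You first need to know whether your fly sensor forms holoenzymes. CaMKII activity accumulates because adjacent subunits phosphorylate one another, so tags that hinder assembly could give just this pattern, however accurately you measure lifetime. Even moving the design from mammalian α to β appears to leave much of the protein in smaller species. That evidence is from cell-line lysate, so test your own construct.

Express each sensor, and a singly GFP-tagged version of each kinase, separately in HEK293 cells for two days. Sonicate, ultracentrifuge and pass the supernatants through Superose 6 while monitoring GFP. An assembled sensor elutes near its reference. Compare the areas of any later peaks, and rule out cleavage on a denaturing gel.

If the fly sensor runs small, move the tags or supply untagged subunits, then size and image it again. Buildup that returns along with assembly points to an artefact. Native subunits may already provide some rescue in larvae, and a species difference remains possible, but neither amplitude nor decay establishes it yet.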